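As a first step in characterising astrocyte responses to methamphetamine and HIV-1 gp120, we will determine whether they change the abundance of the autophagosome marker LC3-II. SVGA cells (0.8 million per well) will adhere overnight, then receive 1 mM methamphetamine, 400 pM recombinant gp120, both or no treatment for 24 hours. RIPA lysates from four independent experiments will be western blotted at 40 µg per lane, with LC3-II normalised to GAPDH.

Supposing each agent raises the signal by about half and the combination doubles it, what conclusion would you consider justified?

The measurement is the steady-state amount of LC3-II relative to GAPDH. Taking untreated cells as 1, each agent gives about 1.5 and the combination about 2. Two independent increments of 0.5 predict 2.0, while multiplying the effects predicts 2.25. Four western blot experiments are unlikely to distinguish those models, and the observed value exceeds neither.

The main interpretive risk is that LC3-II is both formed on autophagic membranes and destroyed in lysosomes. A stronger band can therefore reflect faster production or slower clearance. In a simple steady-state model, reducing the clearance rate by a third would raise the signal by half, and halving it would double the signal. Such changes are plausible here, because methamphetamine is a membrane-permeant weak base that can accumulate in acidic compartments and raise their pH at millimolar concentrations. This would matter greatly for a claim that autophagy had been stimulated. The stated question, however, is whether LC3-II abundance changes, and accumulation by either route is a real increase in abundance.

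Normalisation is a smaller concern. GAPDH per microgram of protein would have to fall by a third to a half to generate these ratios alone, which is unlikely and should be evident with equal loading, provided the bands are unsaturated.

Assuming the changes are consistent across experiments, the justified conclusion is that methamphetamine and gp120 each increase LC3-II in SVGA cells by about 50% at these doses after 24 hours, and together roughly double it, consistent with an additive effect and without evidence of synergy. The design answers that first question. Whether autophagic flux rises or falls remains open, and the next step is to repeat the four conditions with and without a saturating dose of bafilomycin A1 for the final two to four hours.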